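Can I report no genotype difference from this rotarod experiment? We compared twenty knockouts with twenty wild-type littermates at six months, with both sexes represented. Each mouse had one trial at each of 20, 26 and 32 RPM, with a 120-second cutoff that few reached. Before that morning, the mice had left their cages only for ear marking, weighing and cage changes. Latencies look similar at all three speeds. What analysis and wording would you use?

Yes, provided the ordinary analysis agrees with your impression. Similar latencies become ambiguous when mice have been on a rotarod before, because practice, even on a different protocol, may let impaired mutants catch up with controls. Your mice had experienced only routine husbandry, so they had no earlier training to draw on. You can analyse the data as usual, without another cohort or an extra task.

1. Make a table with one row per trial, giving mouse, litter, genotype, sex, body weight, speed, trial order and latency. Apply the same rule to all animals for clinging to the rod and rotating passively.

2. Plot individual latencies by speed and genotype. Look at males and females separately before pooling, and check whether the genotypes differ in weight, which can affect time on the rod.

3. Mark the trials that reached 120 seconds. These are lower bounds on the time to fall. With only a few, they are unlikely to drive the comparison, and a model for censored times can confirm that.

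4. Fit a mixed model with genotype, speed, their interaction and sex as fixed effects, and with random intercepts for litter and mouse. The three trials from one animal are repeated measures, so your sample is twenty per genotype. Inspect the residuals, and use log latency if they are strongly skewed.

5. Report the genotype difference with its 95% confidence interval, overall and at each speed. If the intervals exclude a deficit large enough to matter, the result supports preserved coordination on this test. If they are wide, say that the estimate is imprecise.

6. State the age, speeds, cutoff, rest intervals and testing history in the methods.

If the model shows no difference, you can write: "In experimentally naive six-month-old mice, latency to fall at 20 to 32 RPM did not differ detectably between knockouts and wild-type littermates."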